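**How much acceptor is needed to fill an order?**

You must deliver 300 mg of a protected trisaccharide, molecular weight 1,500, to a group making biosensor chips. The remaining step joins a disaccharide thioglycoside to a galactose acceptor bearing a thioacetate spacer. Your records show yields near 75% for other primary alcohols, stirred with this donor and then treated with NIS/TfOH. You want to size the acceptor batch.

Change the addition order before calculating. Promoter added to this mixture probably also attacks the spacer's thioester and may leave almost no product, so extra acceptor is no remedy.

Activate the donor alone at −78 °C with AgOTf (3 equivalents) and p-TolSCl (1.0, with no excess). Add acceptor (0.9) only after TLC shows the donor has gone, then warm to −20 °C.

About 70% is attainable, but precedent is limited, so budget for 50%: 300 mg ÷ (1,500 mg/mmol × 0.50) = 0.40 mmol of acceptor. Recalculate after a small pilot.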